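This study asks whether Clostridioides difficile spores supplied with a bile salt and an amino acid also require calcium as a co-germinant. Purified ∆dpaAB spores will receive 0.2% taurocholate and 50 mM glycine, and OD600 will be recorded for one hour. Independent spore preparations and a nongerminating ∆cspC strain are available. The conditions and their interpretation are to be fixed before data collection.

**Primary contrast.** We will compare millimolar CaCl2 with no added calcium, using ordinary buffer without chelator or resin treatment. Background calcium is retained deliberately. Low-micromolar amounts appear necessary for germination itself, so depletion would confound that need with the co-germinant signal.

**Outcome.** Percent OD loss is 100 × (1 − ODt/OD0), judged against ∆cspC settling. Full germination of dipicolinate-free spores gives only about 35%, so weak responses will be verified by pro-SleC cleavage. Verified germination without added calcium will establish that the signal is dispensable.

**Secondary contrast.** Separate wells will receive 0–50 µM EGTA, sampled densely from 2 to 10 µM. The lowest largely inhibitory dose will define four groups: untreated, EGTA, equimolar CaCl2, and their combination. Support for a trace requirement demands inhibition, at least partial rescue, and no stimulation by calcium alone. Such stimulation would make that dose uninformative.

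**Scope.** We will not claim calcium independence. A cofactor role remains an inference because no target is known and EGTA binds other metals. Any change of strain or buffer will prompt a new titration.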